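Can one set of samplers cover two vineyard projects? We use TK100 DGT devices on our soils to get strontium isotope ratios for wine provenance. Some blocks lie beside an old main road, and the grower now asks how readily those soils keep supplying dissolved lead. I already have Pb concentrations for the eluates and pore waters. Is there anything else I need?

The lead in your eluates was captured by a resin that exchanges protons for cations. Those protons enter the soil and probably dislodge additional Pb, so the sampler partly creates the supply it records. Allow for readings around three to ten times those of Chelex, with poorly buffered blocks likely worst.

Put Chelex devices on fresh portions under matching conditions, and answer the grower using R = Chelex DGT concentration/pore-water concentration. Until then, your Pb figures give only a ceiling on resupply. Carry on with TK100 for Sr and the provenance isotopes.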